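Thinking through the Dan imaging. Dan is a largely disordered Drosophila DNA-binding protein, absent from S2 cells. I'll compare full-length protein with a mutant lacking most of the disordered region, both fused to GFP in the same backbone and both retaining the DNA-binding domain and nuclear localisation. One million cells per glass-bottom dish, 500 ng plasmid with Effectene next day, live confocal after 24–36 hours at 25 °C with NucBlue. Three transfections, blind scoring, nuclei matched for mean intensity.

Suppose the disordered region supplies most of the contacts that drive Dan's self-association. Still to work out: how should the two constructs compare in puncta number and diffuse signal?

Disordered regions can drive condensation through many weak contacts, gathering protein into puncta once its concentration passes a threshold. Removing most of those contacts raises the threshold. S2 cells have no endogenous Dan to recruit the mutant into assemblies, and matching mean nuclear intensity compares the constructs at similar concentrations.

GFP can dimerise weakly, but on its own it is diffuse at ordinary expression levels, and both constructs carry the same tag at matched abundance. It might nudge the threshold for both, but is very unlikely to create or erase a difference caused by losing the main self-association region.

Full-length Dan should therefore form more nuclear puncta, with a smaller share of its fluorescence in the surrounding nucleoplasm. The mutant should remain nuclear but form few or none. Its retained DNA-binding domain may give some uneven signal that follows chromatin in the NucBlue channel. Since mean intensity is matched, fluorescence lost from puncta must appear elsewhere in the nucleus, so the mutant should show markedly fewer puncta and a higher, more uniform diffuse signal.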